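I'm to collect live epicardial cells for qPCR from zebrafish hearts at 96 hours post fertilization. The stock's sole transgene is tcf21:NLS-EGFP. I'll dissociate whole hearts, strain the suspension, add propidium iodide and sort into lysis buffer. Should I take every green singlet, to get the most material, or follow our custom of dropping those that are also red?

Dropping them means trusting a boundary without examining what lies beyond it. That goes wrong when a particular class of true cases sits just outside. Scoring DNA methylation only within catalogued imprinting regions can miss most of a locus's informative sites that way.

Could I lose a class of epicardium? In larvae that also carry the muscle reporter myl7:mCherry-CAAX, some ventricular epicardial cells are weakly red. Rejecting red then depletes them and probably favours the outflow tract, so with that line I'd image the double positives and keep the epicardial ones.

That loss needs the red reporter, though, and these fish have none. My red signal is propidium iodide, which marks cells with broken membranes, exactly the ones I don't want. I'll gate as usual and collect the green, dye-negative singlets.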